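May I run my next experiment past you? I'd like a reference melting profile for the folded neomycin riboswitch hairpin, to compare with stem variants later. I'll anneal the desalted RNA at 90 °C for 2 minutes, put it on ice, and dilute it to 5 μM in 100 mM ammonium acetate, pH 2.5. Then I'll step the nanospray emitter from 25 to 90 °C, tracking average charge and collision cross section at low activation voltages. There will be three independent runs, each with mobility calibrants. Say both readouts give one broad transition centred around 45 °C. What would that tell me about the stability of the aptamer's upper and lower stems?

The pH is what stops me. Cytosine N3 has a pKa of roughly 4.2 and adenine N1 roughly 3.5, so at pH 2.5 both will be largely protonated. Those nitrogens must accept hydrogen bonds in Watson–Crick pairs, so both stems will be badly destabilised before you start heating. Annealing beforehand won't protect them, because the RNA re-equilibrates on dilution.

What could give a transition at 45 °C, then? It could be the loss of residual stacking or of non-native, protonated structures, perhaps with some acid damage at the hot end. Agreement between charge and cross section wouldn't distinguish these, since both report on the same acidified sample. Replicates and calibrants wouldn't either.

I'd repeat it in 100 mM ammonium acetate near pH 7, check it against a UV melt, and use stem variants to assign any transitions. As planned, the curve would describe acid-perturbed RNA. It would tell you nothing reliable about the native stability of either stem and could not serve as your folded reference.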